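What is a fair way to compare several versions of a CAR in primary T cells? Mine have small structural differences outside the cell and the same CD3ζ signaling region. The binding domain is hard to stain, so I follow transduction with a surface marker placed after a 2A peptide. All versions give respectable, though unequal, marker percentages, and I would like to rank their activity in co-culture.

Work in this order: verify the receptor, match the cultures, then compare activity. The marker identifies transduced cells, but one version may accumulate almost no CAR while its near twin expresses normally. Matching alone would pass that off as a design difference. Nobody has a reliable rate for this, so look at each version.

At about day five, stain for the marker and prepare lysates from some five million cells per version. Include untransduced cells from the same donor and, ideally, a CAR known to express. Blot equal amounts of reduced protein with an antibody against intracellular CD3ζ, which works whatever the binder. Every lane should show the natural chain near 16 kDa, and CAR lanes should show an additional, larger band.

Correct that band for loading and divide by the marker-positive fraction to approximate total receptor per transduced cell. Surface display needs separate evidence.

Where levels are alike, even out marker percentages with untransduced cells and base effector-to-target ratios on marker-positive counts. Where a CAR is scarcely detectable, withhold its ranking, confirm its sequence and test it without the marker cassette. Make the final comparison in a format where every version expresses.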